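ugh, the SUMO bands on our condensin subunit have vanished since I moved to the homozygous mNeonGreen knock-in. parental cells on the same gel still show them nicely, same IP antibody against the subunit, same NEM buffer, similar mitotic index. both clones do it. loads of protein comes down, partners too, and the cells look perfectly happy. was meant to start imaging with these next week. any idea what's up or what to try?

My bet is that the tag is interfering with SUMOylation, by masking nearby sites, hindering the ligase, or reducing chromosome loading. Two clones make a clonal quirk unlikely, and happy cells with intact complexes don't rule it out.

- Check first that the bands haven't just moved. The tag adds about 27 kDa, and large conjugates transfer poorly. Rerun on a 3 to 8% Tris-acetate gel with overnight wet transfer, and probe the whole lane for SUMO2/3.
- In parallel, boil both lines in 1% SDS with 20 mM fresh NEM, dilute tenfold and IP. If the bands return, the modified pool was being lost during extraction.
- Look at a few live mitotic cells, and compare chromatin fractions with parental. Poor loading could explain the SUMO loss and would also compromise your imaging.

If the bands are still missing, I'd leave this subunit untagged, so both its ends stay native, and tag another subunit specific to the same condensin complex. Moving the tag to the other end or adding a flexible linker of 15 to 20 residues may also help. A smaller tag is no guarantee, since even a short epitope may interfere. Test constructs transiently before making another knock-in, and order the guides now. A partner's tag could have effects too, so check any new line against parental for SUMO signal per amount of subunit recovered.

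You can still use next week to work out imaging settings, but hold off on conclusions about dynamics or anything SUMO-dependent. For localization, immunofluorescence in parental cells will keep you moving.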